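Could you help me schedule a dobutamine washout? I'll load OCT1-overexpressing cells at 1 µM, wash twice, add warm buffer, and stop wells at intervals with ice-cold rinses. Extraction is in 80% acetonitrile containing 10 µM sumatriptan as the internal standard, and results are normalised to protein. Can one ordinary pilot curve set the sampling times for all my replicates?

Uneven seeding is the usual concern, but your protein normalisation covers it.

What catches my eye is that two substrates of one carrier appear in the same protocol. Such compounds can hinder each other, provided that both are present while the carrier works. Sumatriptan outside living, preloaded cells can roughly double dobutamine retention within two minutes, even well below its uptake Km, possibly by entering and blocking export. That would distort a washout schedule.

Your sumatriptan, though, arrives in the solvent that destroys the membranes, after efflux has been stopped. It has no transport left to inhibit. Run your single pilot in buffer, choose times that span the fall in dobutamine, and use them for three independent experiments, with the extraction unchanged.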